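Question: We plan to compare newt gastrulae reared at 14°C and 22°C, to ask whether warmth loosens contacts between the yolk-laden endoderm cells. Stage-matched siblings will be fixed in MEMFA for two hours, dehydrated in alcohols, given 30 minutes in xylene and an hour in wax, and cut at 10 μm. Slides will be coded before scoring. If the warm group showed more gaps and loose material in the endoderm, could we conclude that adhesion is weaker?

Best answer: Most readers would ask whether the warm embryos are simply further along, but you are matching by stage.

My concern is that you will score damage in the densest part of a briefly processed specimen. Compact material may release one solvent and accept the next only slowly. If so, its interior never gets proper support, and cutting creates the very gaps being counted.

Here the yolk may retain alcohol through a half-hour clearing, which would keep wax out of the endoderm. That would inflate your scores. Shared processing wouldn't necessarily cancel the error, because groups that differ in cell size or packing might crumble differently. You could mistake a difference in embedding for one in adhesion.

Yolky Xenopus embryos are reported to cut better after overnight xylene, notwithstanding the familiar warning about brittle tissue. The reason is probably slow exchange, but the support is one laboratory's experience, so in newts treat it as a suspicion.

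Take spares from both temperatures through 24 hours of 70% ethanol and an hour each of absolute ethanol and isopropanol. Split each group between 30 minutes and 12–16 hours of xylene, then infiltrate all for one hour at 65°C. Compare the proportion of intact sections per embryo. If the gaps recede with longer clearing, they were processing damage, and you should clear overnight before scoring cell contacts.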